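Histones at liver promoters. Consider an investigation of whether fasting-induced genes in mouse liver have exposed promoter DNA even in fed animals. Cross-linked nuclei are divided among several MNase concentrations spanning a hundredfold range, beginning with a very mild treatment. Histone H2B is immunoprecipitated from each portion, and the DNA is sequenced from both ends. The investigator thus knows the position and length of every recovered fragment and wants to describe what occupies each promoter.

Fragment length determines what can be seen. A fragile nucleosome is cleaved internally by even the mildest treatment and contributes little nucleosome-length DNA. Its remnants are also too scarce to stand out in total coverage. Both conventional displays can therefore make an occupied promoter seem exposed.

The remedy is to give fragments under 140 bp a separate profile. For each concentration, divide their local count by their genome-wide total and multiply by one million. Treat 140–200 bp fragments the same way. In the mildest digest, seek short-fragment peaks within troughs of the longer class, then confirm that they diminish with increasing enzyme. After heavy digestion, short fragments should instead trace the ordinary nucleosomes.

Large genomes make depth demanding. Short-fragment count × repeat length / mappable genome size should exceed 1.3 in the mildest digest, and an absent peak does not prove vacancy. The immunoprecipitation is essential, since other bound proteins also protect short DNA. Because experience comes chiefly from yeast and flies, check these patterns in independent livers. They do not measure absolute occupancy.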